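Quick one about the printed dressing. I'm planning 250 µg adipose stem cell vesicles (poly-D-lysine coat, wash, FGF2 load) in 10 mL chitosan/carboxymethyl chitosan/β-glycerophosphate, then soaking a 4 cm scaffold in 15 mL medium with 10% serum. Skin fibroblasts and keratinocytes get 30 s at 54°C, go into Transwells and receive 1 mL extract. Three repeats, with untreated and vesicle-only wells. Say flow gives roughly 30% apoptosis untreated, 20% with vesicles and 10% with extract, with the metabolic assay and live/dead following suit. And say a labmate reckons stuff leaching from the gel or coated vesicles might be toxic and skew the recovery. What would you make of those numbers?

My first thought is about which way the labmate's worry would push. Glycerophosphate can leach out and raise osmolarity, and free poly-D-lysine damages membranes, although the wash should remove most of it. Either would increase death in the extract wells, shrinking the apparent benefit. To fake a rescue, toxicity would have to remove dying cells before flow, but I'd then expect a lower metabolic signal per well. That signal improves too, so I find this unlikely.

Next I ask what else separates the wells. Serum supports survival, but its effect should cancel provided the controls get the same 10% serum medium. The scaffold's contribution doesn't cancel, because only the extract contains leached polymers alongside FGF2 and coated vesicles. Its vesicle dose also depends on release, and would be at most about 17 µg/mL even if all the gel went into one soak. These differences limit which ingredient gets the credit, but they are all part of the dressing being tested.

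I'd take the numbers at face value: the extract protects heat-injured cells, cutting apoptosis by about two thirds, against one third for vesicles alone at the dose used. Any toxicity is outweighed by the benefit. I'd only need blank-scaffold and FGF2-only wells to say which component provides the extra protection.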